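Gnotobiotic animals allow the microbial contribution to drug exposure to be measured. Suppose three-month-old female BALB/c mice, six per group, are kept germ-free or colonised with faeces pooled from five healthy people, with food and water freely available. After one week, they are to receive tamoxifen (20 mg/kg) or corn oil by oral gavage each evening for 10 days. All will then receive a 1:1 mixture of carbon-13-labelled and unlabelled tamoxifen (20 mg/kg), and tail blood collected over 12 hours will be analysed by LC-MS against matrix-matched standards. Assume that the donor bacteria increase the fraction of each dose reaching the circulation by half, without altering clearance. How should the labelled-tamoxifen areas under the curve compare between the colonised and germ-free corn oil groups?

Oral exposure follows the relation AUC = F × dose / clearance, where F is the fraction reaching the circulation. The usual comparison was developed in conventional animals and assumes that the groups are similarly healthy, that body weight represents similar amounts of tissue, and that sampling captures similar shares of each curve.

Repeated gavage could undermine the first assumption through stress, injury or reduced feeding. However, ten daily doses are routine and normally well tolerated, and both corn oil groups receive identical handling without tamoxifen pretreatment. Erasing the expected difference would require handling to cut exposure by a third in the colonised mice alone, which is implausible without obvious illness.

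Germ-free mice depart somewhat from the second assumption because their enlarged caecum adds weight without adding metabolising tissue, and colonisation shrinks it. Dosing by total weight could therefore give them roughly 5 to 15% more drug per gram of tissue. That would narrow the difference, but falls well short of the 50% needed to cancel it.

Their slower intestinal transit could also delay absorption, and 12 hours will not capture the whole tamoxifen curve. A delay would leave more of the germ-free curve unmeasured and modestly enlarge the apparent difference. The window should nevertheless include the peak and main absorption phase in both groups, so this is likely to be a secondary effect, acting against the dosing bias.

The colonised corn oil group should therefore show a labelled-tamoxifen AUC roughly 1.5 times that of the germ-free group, with caecal weight and the finite window shifting the exact ratio modestly. Both receive 10 mg/kg of labelled drug, so the 1:1 mixture does not affect the comparison. Because neither has previously received tamoxifen and carbon-13 has a negligible effect on its handling, the unlabelled drug should show the same ratio.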